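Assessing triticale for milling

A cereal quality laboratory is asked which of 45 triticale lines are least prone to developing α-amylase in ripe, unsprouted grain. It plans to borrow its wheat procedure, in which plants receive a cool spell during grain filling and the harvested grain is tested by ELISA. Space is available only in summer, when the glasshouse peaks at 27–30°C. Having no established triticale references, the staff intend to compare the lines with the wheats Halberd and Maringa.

The telling detail is the hot glasshouse ahead of the cool spell. In wheat, warmth alone suppresses late-maturity α-amylase (LMA) in gibberellin-insensitive semi-dwarfs, whereas warmth followed by a shock can magnify it and change the order of lines. Halberd and Maringa are tall standards whose resistance comes from LMA-1 on chromosome 7B, and they can turn positive under these conditions. A limit drawn from them could approve susceptible triticales.

Findings in wheat vary between laboratories, and their transfer to triticale should not be assumed. The following design lets the laboratory check for itself.

1. Select two or more negatives known to remain low after shock, such as the wheats Hartog and Janz. Look for triticale equivalents in a pilot run, since markers and transcript levels cannot identify them, and confirm that the ELISA responds to triticale amylase.
2. Add susceptible tall and semi-dwarf controls, and replicate every control with and without shock. Handle the shocked set exactly like the entries, starting about 28 days after anthesis. That is the summer timing for wheat, so check it in the pilot. Record the actual temperature drop.
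3. Read unshocked Halberd and Maringa as the assay baseline, and their shocked counterparts as a gauge of severity. Exclude both sets from the limit.
4. In every run, require the chosen negatives to stay close to their unshocked values and the shocked susceptibles to be clearly higher. Repeat any run that misses either condition.
5. From the verified, shocked negatives, calculate the limit as the mean log optical density plus three standard deviations. Treat it as provisional until validated for triticale. Semi-dwarf negatives can be demanding, so retest tall lines that just exceed it.
6. Regrow lines that fail only in summer without a shock, at 22–23°C by day and 15°C by night, before rejecting them. In wheat, this regime appears to reflect field behavior better.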